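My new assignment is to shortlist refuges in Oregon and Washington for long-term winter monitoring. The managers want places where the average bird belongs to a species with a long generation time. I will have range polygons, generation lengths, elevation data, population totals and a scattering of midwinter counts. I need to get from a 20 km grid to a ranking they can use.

The natural first move is to divide population by range area and weight each generation length accordingly. But for North American winter birds, that typically captures under a tenth of the variation in trait averages on the ground. Counting each species once captures roughly a third, and also usually beats mean-count or climate-model weights. I'll start there.

First I'll clip the ranges to elevational limits. That's workable, though I can't say it improves on leaving them whole. I'll compare the resulting species lists with surveys as well as the richness, because the right number of species can hide lists that only half agree.

Next I'll average generation length across the species in each cell. Alongside that I'll calculate Σ(weight × generation length)/Σ(weight), so that weighting gets a fair hearing.

Then I need count sites kept out of all map building. Their averages over individuals must come from unrounded numbers, corrected for effort and ideally detection, with species sets matching the maps. I'll regress mapped on observed values. Low R² would make my ranking unreliable, and a shallow slope would shrink the gaps between refuges. I want a slope of one, but less than half is ordinary.

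I'll also plot abundance against generation length. A flat plot won't settle things, since useful weights can slip past that check. Switching only when held-out fit improves seems the best first policy, with no guarantee that it helps.

Why would the cruder-looking average do better? In these winter counts, abundance is on average almost unrelated to generation length. Most likely, then, omitting it barely biases the mean, whereas bad abundance guesses push the mean around. Missed birds and rounded-up tallies might be masking a relationship, which is why I want carefully prepared counts.

I'll rank with equal weights if the fit is adequate and at least as good, and try weights if they are distinctly better. If both fit badly, I'll request counts at the candidate refuges before naming any.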